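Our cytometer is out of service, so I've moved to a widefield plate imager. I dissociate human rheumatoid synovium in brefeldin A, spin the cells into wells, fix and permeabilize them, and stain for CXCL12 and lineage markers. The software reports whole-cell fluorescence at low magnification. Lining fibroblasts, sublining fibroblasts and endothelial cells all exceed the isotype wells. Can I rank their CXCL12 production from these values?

You need another set of wells first. Your imager sums light from the membrane and the interior, just as a cytometer does. A cell coated with its neighbors' CXCL12 can therefore outrank one that synthesizes it. That coating survives brefeldin A and stains specifically, so clean isotype wells offer no protection.

For each donor, stain some cells cold and intact, wash them, and only then fix and permeabilize. Process companion cells your usual way. Keep the antibody, dilution, exposure and segmentation the same, and include background wells for both preparations.

Using background-subtracted medians for each cell type, subtract the intact reading from the permeabilized reading and rank on the remainder. Dividing the intact reading by the permeabilized one estimates the share on the surface.

Then check CXCL12 RNA by in situ hybridization with lineage markers, since internal protein could have been taken up. Assign production where both measurements agree. Fixation makes the subtraction approximate, and I cannot predict how much capture occurs in synovium, so inspect that surface share for every population.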